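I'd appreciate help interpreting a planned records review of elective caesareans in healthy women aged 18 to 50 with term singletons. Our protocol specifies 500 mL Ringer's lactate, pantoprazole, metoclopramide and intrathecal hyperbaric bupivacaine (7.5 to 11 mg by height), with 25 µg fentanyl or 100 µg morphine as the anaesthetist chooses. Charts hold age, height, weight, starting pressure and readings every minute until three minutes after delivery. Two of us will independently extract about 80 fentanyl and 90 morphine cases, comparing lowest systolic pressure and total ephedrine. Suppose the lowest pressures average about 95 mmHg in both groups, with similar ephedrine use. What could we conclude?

The first consideration is timing. Bupivacaine blocks sympathetic outflow within roughly 5–10 minutes, and recording probably ends about 15–30 minutes after injection. Intrathecal fentanyl acts within about 5–10 minutes, whereas morphine takes roughly 30–60 minutes or longer. The records therefore compare active fentanyl with morphine that has barely begun to work. That limits any claim about later effects, but it is how these regimens operate in practice, and minute-by-minute readings cover the period when spinal hypotension is usually greatest.

Rescue treatment could also compress a difference. If ephedrine is given whenever systolic pressure falls to around 90–100 mmHg, both groups may bottom out near 95. However, a group with a stronger hypotensive tendency should then need more ephedrine. Typical totals of roughly 5–30 mg leave room for that to show, so similar use makes substantial masking unlikely. Assuming rough standard deviations of 13 mmHg and 10 mg, groups of 80 and 90 give 95% intervals for the differences of about ±4 mmHg and ±3 mg, the latter being less than one usual bolus.

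Finally, opioid choice may track an anaesthetist's other habits. To conceal a true difference of 10 mmHg, those habits or patient selection would need an almost equal and opposite effect while also leaving ephedrine use similar. With healthy elective patients, fixed fluids and height-based bupivacaine, that is unlikely, and starting pressure and body size are available for adjustment.

The reasonable conclusion is that, under this protocol, 25 µg fentanyl and 100 µg morphine are associated with similar lowest systolic pressures and ephedrine requirements up to three minutes after delivery. A clinically large difference in that window is unlikely, provided the observed intervals are about as narrow as estimated. The finding remains observational and does not extend to postoperative pressure.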